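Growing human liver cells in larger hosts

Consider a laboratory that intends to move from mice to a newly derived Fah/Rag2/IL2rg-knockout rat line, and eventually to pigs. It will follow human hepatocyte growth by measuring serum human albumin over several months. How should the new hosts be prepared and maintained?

Mouse practice transfers badly to rats. When NTBC is withheld until weight falls, most human-graft recipients die within five months. Weight possibly conceals the injury, as unquantified signs in moribund rats suggest.

Most survive that period given retrorsine (30 mg/kg intraperitoneally, two weeks beforehand) and, beginning one week beforehand, NTBC alternating between 0.2 mg/L for seven days and 5 mg/L for four. Each element's share is unresolved, as is success beyond one rat line, including in pigs. Therefore, pilot the schedule in untransplanted rats for two months, and proceed if ALT and AST show injury without early rescue being needed.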